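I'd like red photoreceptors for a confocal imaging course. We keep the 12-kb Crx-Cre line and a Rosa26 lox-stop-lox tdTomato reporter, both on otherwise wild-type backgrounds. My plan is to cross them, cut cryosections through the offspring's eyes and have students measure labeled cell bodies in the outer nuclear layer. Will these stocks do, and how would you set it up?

Those stocks will do. The choice between the two Crx-Cre lines becomes important when you remove a function that many tissues need, because the 12-kb line also recombines in the retinal pigment epithelium (RPE). In animals lacking HSP90α, deleting HSP90β with it produces retinal whorls and reduced growth. The 219-kb BAC line keeps growth and early layering intact, although most outer segments fail to form. For such work, you would pick the BAC line and check protein loss on sections.

Your cross removes only a stop cassette, so no tissue loses a needed gene. Expect red RPE, which students can recognize by its position as a single sheet beyond the outer segments, well apart from the cell bodies they will measure.

Genotype for Cre and the reporter, fix the eyes, and cut sections perpendicular to the retinal layers. Add a nuclear counterstain, point out the RPE, and have students draw their measurement regions within the outer nuclear layer. Go ahead with the 12-kb mice you already keep.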